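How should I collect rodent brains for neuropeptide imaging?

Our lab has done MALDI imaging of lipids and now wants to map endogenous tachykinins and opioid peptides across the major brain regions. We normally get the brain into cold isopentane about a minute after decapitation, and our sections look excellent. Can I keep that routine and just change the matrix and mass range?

Add heat stabilization before you freeze. Even your quick routine leaves peptidases intact, and they probably restart during thaw-mounting, so beautiful sections can still be badly depleted.

Preheat a conductive stabilizer to 95 °C. Start treating the whole fresh brain within a minute of decapitation, keeping that interval consistent. Run the full structure-preserving program, then freeze and store at −80 °C.

Many intact peptides should give a few times more signal, and nociceptin may become detectable. You will see some flattening and tiny holes, which are acceptable for maps at 150 µm.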